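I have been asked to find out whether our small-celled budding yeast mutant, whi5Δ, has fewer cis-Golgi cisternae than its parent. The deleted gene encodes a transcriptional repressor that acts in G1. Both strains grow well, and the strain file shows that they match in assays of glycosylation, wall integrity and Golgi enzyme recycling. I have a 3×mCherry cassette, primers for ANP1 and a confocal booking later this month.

Puncta appear in these images because a tagged enzyme is concentrated in cisternae, where retrograde transport keeps returning it as they mature. My count will therefore follow cisterna number as long as the cells tolerate the fusion and keep it in place.

When would that break down? A mutant with impaired trafficking or glycosylation, such as ecm9Δ, can grow normally yet resist tagging of Anp1 or Mnn9. It can also hold less of those enzymes in its Golgi, so cisternae seem to be missing. There I would want a marker outside the damaged pathway, such as Yol107w.

My strain matches its parent in glycosylation, wall integrity and recycling. There is no weakened pathway for the tag to aggravate, and no retrieval defect to drain the signal. Anp1 is a reasonable choice, and I will use the primers I have.

I will tag both strains together, verify the integrations and collect whole-cell z-stacks at identical settings. Then I will report puncta per cell and per unit volume, since the mutant is smaller.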